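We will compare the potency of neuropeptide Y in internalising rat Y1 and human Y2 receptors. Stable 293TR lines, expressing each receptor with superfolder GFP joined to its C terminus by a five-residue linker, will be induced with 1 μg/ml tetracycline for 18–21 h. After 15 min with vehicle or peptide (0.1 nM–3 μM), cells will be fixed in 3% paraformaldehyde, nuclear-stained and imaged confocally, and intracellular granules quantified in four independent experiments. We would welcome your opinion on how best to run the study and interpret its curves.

Neuropeptide Y binds the extracellular loops and outer transmembrane pocket of these receptors. Activated receptors are then phosphorylated, recruit arrestin and move into endosomes, where the GFP appears as countable granules.

Could the bulky tag alter peptide affinity? It sits in the cytoplasm, across the membrane from the binding site, at the end of a flexible tail, so it cannot obstruct the peptide. It would have to act indirectly by substantially changing receptor conformation or coupling, which such fusions seldom do. Both receptors also carry the same tag and linker. It is unlikely to distort your comparison, and the design is sound.

Run both lines in parallel at 37 °C with identical imaging and granule thresholds. Express granule signal per cell, and normalise each receptor to its own vehicle and maximal response. Your concentration range should bracket potencies in the nanomolar to tens of nanomolar region. Fit each experiment separately, then compare the four paired pEC50 values, reporting maximal responses separately. A difference of one log unit means a tenfold difference in potency for internalising rat Y1 versus human Y2 at 15 min.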